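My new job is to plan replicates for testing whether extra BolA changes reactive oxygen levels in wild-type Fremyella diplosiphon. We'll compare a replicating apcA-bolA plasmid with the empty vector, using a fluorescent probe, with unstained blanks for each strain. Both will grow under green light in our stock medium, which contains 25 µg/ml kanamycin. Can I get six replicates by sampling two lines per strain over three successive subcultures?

Pigment autofluorescence is what everyone will ask about, and the unstained blanks take care of it. The replicate plan, though, depends on keeping a strongly expressed, potentially lethal gene under ordinary selection for passage after passage. The cells best able to resist an antibiotic are probably those richest in plasmid, and they also bear the heaviest load of whatever else it encodes. A medium that is comfortable for the control can thus be fatal to the test strain.

Here the load is BolA, and at 25 µg/ml those lines will lyse. I'd lose the later samples, and any early ones might compare dying cells with healthy ones. I could end up reporting the chemistry of cell death as a specific effect of BolA.

So the dose comes before the replicate count. Although the empty-vector strain tolerates 50 µg/ml, this overexpressor holds at only about 3.5, over ten times lower. I'll grow both strains at 3.5 µg/ml and keep backups near 2. One good flask won't satisfy me, since a strain can start growing at around four times its long-term limit. I'll require several subcultures with no blue or pink in the supernatant after pelleting, and then an immunoblot showing raised BolA.

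I'll also try plasmid-free cells at 3.5 µg/ml. If they grow, I'll keep passages few and verify the plasmid at each harvest. Repeated samples of one line aren't independent anyway, so I'll establish six lines per strain at the low dose and assay them at the same passage.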